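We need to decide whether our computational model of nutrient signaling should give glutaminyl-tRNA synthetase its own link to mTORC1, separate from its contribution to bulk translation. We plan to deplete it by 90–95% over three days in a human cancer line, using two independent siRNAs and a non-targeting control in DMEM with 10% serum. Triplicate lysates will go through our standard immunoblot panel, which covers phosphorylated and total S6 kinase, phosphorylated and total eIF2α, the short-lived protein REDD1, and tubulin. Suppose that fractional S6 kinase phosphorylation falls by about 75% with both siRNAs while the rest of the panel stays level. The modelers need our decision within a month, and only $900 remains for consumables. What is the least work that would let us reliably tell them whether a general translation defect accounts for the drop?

Would a general translation defect be expected to lower S6 kinase phosphorylation? Acutely, I would expect the opposite. Slowing translation spares amino acids and lets the mTORC1 inhibitor REDD1 decay, both of which raise mTORC1 activity. Could the drop be an artifact? Two independent siRNAs make an off-target effect unlikely, and normalizing to total kinase excludes simple protein loss.

Can I then decide from the existing panel? Not quite, because three days allows adaptation. Uncharged tRNA could activate GCN2, with GADD34 later restoring eIF2α phosphorylation to baseline while induced Sestrin2 keeps mTORC1 down. REDD1 could stay level because increased transcription offsets reduced translation. Alternatively, the remaining enzyme may simply charge enough tRNA.

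Would measuring protein synthesis settle it? A normal rate would be informative, but a reduced rate could be either the cause or the consequence of low mTORC1 activity. I therefore need to slow translation independently and see whether the drop follows.

What is the fairest comparison? Cycloheximide is cheap, but it does not generate uncharged tRNA. Depleting another synthetase reproduces both the type and the duration of the stress. I would choose histidyl-tRNA synthetase, which lies outside the multisynthetase complex, and avoid the leucyl enzyme, which has its own mTORC1 connection.

So what would I do? I would run one three-day experiment in biological triplicate, with the control, both existing siRNAs and a histidyl-tRNA synthetase siRNA pool at two doses. I would finish with a short puromycin pulse, then blot for incorporation, normalized to total protein, alongside the usual panel. The pool, puromycin and antibody should just fit within $900, and the work should take about three weeks.

What would I tell the modelers? If synthesis is preserved, or the comparator slows it at least as much without a similar fall in S6 kinase phosphorylation, a general translation defect does not account for the drop. If the comparator reproduces the fall at similar inhibition, they should withhold the link. I expect the first outcome, with moderate confidence. It would justify a separate link in the model, although that link could be indirect.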